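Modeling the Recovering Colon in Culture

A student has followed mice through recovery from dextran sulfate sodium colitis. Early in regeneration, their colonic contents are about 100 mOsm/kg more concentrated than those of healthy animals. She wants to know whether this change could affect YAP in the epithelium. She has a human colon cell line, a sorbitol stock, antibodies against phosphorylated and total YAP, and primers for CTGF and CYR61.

She should match the tissue with 0.1 M sorbitol, because YAP's response reverses with intensity. The customary 0.2 M or more raises inhibitory phosphorylation, whereas 0.1 M lowers it through OXSR1, apparently without NLK, and induces target genes.

Add 222 µL of 1 M sorbitol in medium to a 2 mL well, give controls equal plain medium, and lyse after 20 minutes. Confirm activation with CTGF and CYR61. Because laboratories report mixed results, check the direction at 0, 0.05, 0.1, 0.2 and 0.4 M. Never double the dose to strengthen a faint effect.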